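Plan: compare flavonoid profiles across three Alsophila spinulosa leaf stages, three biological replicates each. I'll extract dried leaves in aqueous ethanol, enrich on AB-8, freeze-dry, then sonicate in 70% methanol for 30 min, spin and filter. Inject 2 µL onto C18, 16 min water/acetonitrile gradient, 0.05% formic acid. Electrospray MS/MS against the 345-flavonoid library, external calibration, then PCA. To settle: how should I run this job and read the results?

AB-8 adsorbs flavonoids while sugars and salts wash through. C18 separates the enriched compounds, and MS/MS identifies them by retention time and fragments.

Process all nine samples identically, recording leaf and extract masses. Randomise injections among blanks, standards and pooled quality controls. Quantify within the calibrated range and report recovered amounts per gram of dry leaf, treating matches without standards as tentative.

Log-transform and scale before PCA. Tightly clustered quality controls indicate a stable run. Replicates grouping by stage indicate stage-dependent profiles, and the loadings show which flavonoids contribute. Support individual differences with fold changes and ANOVA with false discovery rate correction. Three replicates should reveal large shifts, though subtle ones may be missed.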